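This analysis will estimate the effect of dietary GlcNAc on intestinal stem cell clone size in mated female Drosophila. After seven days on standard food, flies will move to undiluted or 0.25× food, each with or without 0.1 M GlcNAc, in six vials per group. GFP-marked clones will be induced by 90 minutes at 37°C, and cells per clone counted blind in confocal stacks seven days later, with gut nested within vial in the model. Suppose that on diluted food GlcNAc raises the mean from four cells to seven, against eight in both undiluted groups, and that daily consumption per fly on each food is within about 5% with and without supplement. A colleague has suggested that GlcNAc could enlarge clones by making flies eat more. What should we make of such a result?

If the conclusion that GlcNAc enlarges clones proved wrong despite satisfactory controls, the first place to look would be a feeding difference that the consumption assay missed. The required difference is large. Moving from four cells to seven recovers three quarters of the gap produced by a fourfold dilution, which would plausibly require something like double or triple the intake. A 5% increase only makes 0.25× food equivalent to about 0.26×. Because consumption was compared daily on each food, compensatory feeding on the diluted diet is already accounted for, and an unnoticed difference of the necessary size is unlikely.

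Working back further, equal food consumption does not reveal what happens to the supplement after ingestion. At 0.1 M, GlcNAc supplies about 22 g/L of an amino sugar, which could provide carbon and nitrogen or be metabolised by gut microbes, as well as feeding hexosamine synthesis. That is a meaningful addition to dilute food, although it cannot replace the diluted essential amino acids and sterols. These routes would all still be effects of dietary GlcNAc. An equimolar glucose group would be needed only to claim that the effect is specific to the amino sugar.

The result therefore supports GlcNAc substantially restoring clone size under dietary restriction, by three cells or 75%, with no apparent effect on full food. The colleague's suggestion is not supported, because measured intake changes far too little. Whether GlcNAc acts directly through the hexosamine pathway in stem cells is a separate question.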